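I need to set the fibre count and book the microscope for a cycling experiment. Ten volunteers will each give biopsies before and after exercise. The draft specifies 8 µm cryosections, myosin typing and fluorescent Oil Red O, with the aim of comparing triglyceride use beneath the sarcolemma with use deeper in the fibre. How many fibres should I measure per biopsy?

I'm being asked to buy precision for a spatial comparison made with one reagent. Averaging removes errors that vary from cell to cell. An error tied to position appears in every cell, so further counting only narrows the interval around it.

Oil Red O may pick up membrane lipids at the sarcolemma and lose deeper droplets in its background. With enough fibres I could become very confident of a surface preference that isn't real.

The stain must therefore be settled first. Oil Red O can make depletion look purely peripheral when BODIPY 493/503 finds it about equally in the centre, so I'll plan around BODIPY. I'll begin with at least 13 fibres of each type per biopsy, and refine that by repeatedly subsampling a larger pilot set. I'll also measure the same fibres in serial sections, to check that the expected effect exceeds the coefficient of variation, for which about 6% is a benchmark. BODIPY droplet counts decline over a few days in repeatedly imaged sections, so I'll book imaging within a day of each staining batch.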